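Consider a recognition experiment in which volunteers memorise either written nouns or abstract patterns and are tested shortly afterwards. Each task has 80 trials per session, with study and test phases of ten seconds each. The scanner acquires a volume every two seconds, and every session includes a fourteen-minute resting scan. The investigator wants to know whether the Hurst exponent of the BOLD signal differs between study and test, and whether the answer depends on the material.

A single phase supplies five observations, far too few for a scaling estimate. The remedy is to join many occurrences, but doing so changes the quantity measured. A spliced series generally has a higher exponent than its parent task run, often by a few tenths, and most of the usual gap between task and rest can disappear once both are segmented. An investigator who compares the study phase with the whole run may thus credit memorising with an increase produced by the analysis.

Begin by giving every condition the same construction. In each region, collect five volumes from each stimulus onset and place them end to end in their original order. This yields 400 points for each combination of phase and material. Form the reference from 80 five-volume stretches of rest in shuffled order.

For each series x, compute the profile Y(k) = Σ(xᵢ − x̄), summing from i = 1 to k. Fit and subtract a quadratic in every window of s points, and call the root-mean-square remainder F(s). Average this across sessions within region and condition. Since F(s) ∝ s^H, a log–log fit gives H. Restrict it to small scales at which all the conditions follow straight lines.

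Now compare study with test, nouns with patterns, and each with segmented rest, separately for every region. Conditions that are almost indistinguishable globally may differ considerably in particular areas.

As checks, randomising single observations should produce H near 0.5, and the spectral exponent should approximate 2H − 1 if nonstationarity is mild. Randomising entire stretches can leave H high.

Evidence for the increase is narrow, and its cause is unsettled. Splicing may disturb the trial rhythm, while short fitting ranges may emphasise haemodynamic smoothness. Measure it directly, especially in strongly engaged regions. Refitting intact runs at the same scales and cutting rest by the task schedule are plausible, untested controls. Finally, these exponents can reflect neighbouring events and do not demonstrate long-range memory within a phase.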